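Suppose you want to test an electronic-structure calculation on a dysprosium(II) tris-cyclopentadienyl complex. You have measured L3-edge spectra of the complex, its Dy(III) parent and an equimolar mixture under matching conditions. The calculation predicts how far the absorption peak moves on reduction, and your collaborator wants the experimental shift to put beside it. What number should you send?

These spectra arise from exciting 2p electrons, which barely feel the added 5d electron. A tiny shift could therefore mean either genuine Dy(II) or an oxidized sample, and you must decide which before sending anything.

Take second derivatives of all three normalized spectra, gridded and smoothed alike. Find the parent's extra minimum, 2–3 eV below its absorption maximum. Mixing weakens this dip, and reduction removes it. If your complex lacks it while both references show it at similar noise, you have qualitative evidence of integrity. Only then should you subtract the peak energies.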